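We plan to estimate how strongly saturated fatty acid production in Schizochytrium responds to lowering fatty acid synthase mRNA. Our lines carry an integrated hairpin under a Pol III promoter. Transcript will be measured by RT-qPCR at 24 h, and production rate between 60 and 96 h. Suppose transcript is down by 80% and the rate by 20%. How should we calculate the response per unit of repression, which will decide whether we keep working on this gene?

A knockdown reading describes the balance between making and destroying a transcript at the moment of sampling. Target transcription and the silencing machinery can both change within a run, so a stable cassette does not fix that balance. In Schizochytrium, knockdown can weaken as the culture ages. The calculation therefore has to carry time through every step.

1. At culture age t, define ΔCt(t) = Ct(target) − Ct(reference). The reference gene must be stable across growth phases.

2. Remove the target's normal change with age by subtracting an equally old control without shRNA: ΔΔCt(t) = ΔCt(hairpin, t) − ΔCt(control, t).

3. With amplification near doubling per cycle, knockdown is K(t) = 1 − 2^(−ΔΔCt(t)).

4. Let D be the fractional drop in production rate. The average response per unit of repression is S = D/K(late), because both terms must describe the same period.

5. Substituting the early reading gives D/K(24) = S × K(late)/K(24). Any fading thus makes the gene look less influential than it is. Your figures give 0.20/0.80 = 0.25, but if late knockdown were 0.40, the answer would be 0.50.

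6. Nothing in the early data supplies K(late)/K(24). The size of the loss is not established, and some endogenous targets are still strongly silenced at 60 h. Measure K in three independent transformants at 24, 60 and 96 h. If late sampling is impossible, calculate S over a range of losses that includes zero.

Should late repression prove too weak to test the gene, co-expressing Schizosaccharomyces pombe RNA-dependent RNA polymerase can steady it. That benefit is known for a reporter, so compare your construct with and without it, tracking growth and titer. Its gain cannot stand in for the missing ratio.

Use 0.80 as the denominator only if knockdown holds. Otherwise, judge the gene using the values measured at 60 and 96 h.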